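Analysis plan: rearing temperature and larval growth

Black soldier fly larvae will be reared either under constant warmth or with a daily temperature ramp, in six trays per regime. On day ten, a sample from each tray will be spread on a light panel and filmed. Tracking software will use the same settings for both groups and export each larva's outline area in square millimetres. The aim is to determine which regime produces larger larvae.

The natural first choice is to compare the exported areas directly, and that is appropriate here. Surface area correlates strongly with larval mass, so it suits the question.

Separate manual checks become necessary when tracking software times the end of movement under heat. In adult houseflies in submerged vials, it places knockdown earlier than observers at constant temperature, yet returns a higher critical thermal maximum on ramps with the same noise threshold. Such work requires hand-scored videos from every assay and treatment, with no transfer of bias estimates between assays. In this study, constant and ramped heat are only rearing conditions, and the measurement is an area. No movement endpoint is timed, so neither timing bias can arise, whatever its cause.

We will therefore take one area value per larva and fit a mixed model with regime as a fixed effect and tray as a random effect. We will report the mean area under each regime and the difference with its confidence interval, using the software's measurements as exported.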